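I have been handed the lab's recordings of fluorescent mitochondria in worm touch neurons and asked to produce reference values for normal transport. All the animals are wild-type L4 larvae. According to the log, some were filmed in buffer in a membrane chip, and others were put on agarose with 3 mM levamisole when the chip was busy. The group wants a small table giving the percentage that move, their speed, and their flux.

My first impulse is to average everything, since a still worm looks the same either way. But its organelles may behave differently. I should expect levamisole to about double the percentage moving and take roughly a quarter off anterograde speed. A pooled mean would partly reflect how often the chip was busy.

So I will split the files first and take the reference values from the drug-free animals. Treated animals get their own column. No single correction factor can fix measures that shift in opposite directions.

With one region, duration, and threshold, I will calculate movers over total for each worm. For flux per hour per 100 μm, I will multiply movers by 100 and divide by hours times micrometers. Flux and speed both need splitting by direction.

These files cannot separate drug from mounting, and the effect is not widely replicated. I will therefore film fresh chip-only, drug-only, and drug-in-chip groups, keeping chip pressure constant. If drug-in-chip worms resemble drug-only worms, I will blame levamisole. If they resemble chip-only worms, I will look at the mounting.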